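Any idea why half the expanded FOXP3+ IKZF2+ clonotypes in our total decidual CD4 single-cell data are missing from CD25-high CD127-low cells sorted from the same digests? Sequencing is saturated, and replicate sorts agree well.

My best bet is that those clones sit outside your gate, which replicate sorts would miss consistently. In order, I'd consider:

1. They are CD127-positive or CD25-dim Tregs. Some decidual Tregs express CD127, so a blood-style gate can lose them. Compare IL7R and IL2RA between missing and recovered clones, then relax the offending boundary. If it is CD127, try CD25-high CD26-low instead, since CD26 mainly marks conventional cells.
2. They are activated conventional cells, which can express both genes. Exclude clones with sporadic FOXP3, high CD40LG and little CTLA4 or TIGIT.
3. Too few cells were captured, despite saturated sequencing. Load more if only the smallest clones are missing.

Transcripts predict surface staining imperfectly, and CD26 may not separate better everywhere, so stain an unsorted digest for FOXP3, Helios, CD25, CD127 and CD26, and backgate the FOXP3+ Helios+ cells to compare each gate's recovery and purity. If that is ambiguous, sort all four CD25/CD127 quadrants for TCR sequencing, and check lineage by TSDR methylation in their FOXP3+ cells.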